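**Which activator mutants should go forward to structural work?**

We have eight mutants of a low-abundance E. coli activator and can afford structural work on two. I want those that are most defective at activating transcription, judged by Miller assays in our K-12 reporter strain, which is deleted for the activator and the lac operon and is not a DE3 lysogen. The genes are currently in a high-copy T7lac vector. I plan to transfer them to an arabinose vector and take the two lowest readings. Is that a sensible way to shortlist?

**Best answer**

A reporter reading reflects how much activator is present as well as how well it works. Your lowest two could simply be the scarcest proteins, so shortlist at matched abundance.

You may be able to match them without any transfer. Even with no T7 polymerase, high-copy T7lac plasmids can deliver a regulator at above-native levels that follow the IPTG dose.

Put the present constructs and wild type into the reporter strain. Grow them at 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM for weak expressers. Collect at OD600 0.6 and immunoblot every mutant, correcting for total protein. Assign each the dose that matches a lightly induced wild type, then do the Miller assays with empty vector at all those doses. Leaving out IPTG does not guarantee an activator-free baseline.

Advance the two that remain weakest at equal protein, and leave undetectable mutants unranked. This behavior is not established across vectors and strains, so pilot wild type first. Reclone if it gives no band or no dose response.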